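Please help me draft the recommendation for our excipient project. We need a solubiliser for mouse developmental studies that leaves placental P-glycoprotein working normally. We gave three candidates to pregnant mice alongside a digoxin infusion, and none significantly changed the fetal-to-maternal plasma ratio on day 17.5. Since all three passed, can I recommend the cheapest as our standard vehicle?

Fetal digoxin ratios in mice barely move even when P-gp is absent, so your candidates have not yet passed. The drug probably evades the pump through gap junctions linking the two syncytial layers on either side of it, although this remains unproven.

Retest with bulky, lipophilic paclitaxel, infused to steady state, and include a knockout or inhibitor control to confirm sensitivity. Solubilisers can alter binding, so measure free fractions by equilibrium dialysis in each group and compare free fetal-to-maternal ratios. Then recommend the cheapest candidate that leaves this ratio unchanged.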